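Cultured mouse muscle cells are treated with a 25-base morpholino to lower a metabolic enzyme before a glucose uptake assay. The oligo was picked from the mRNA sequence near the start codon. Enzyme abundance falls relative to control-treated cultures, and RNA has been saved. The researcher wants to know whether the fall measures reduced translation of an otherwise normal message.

Every spliced message begins as a precursor that a morpholino may also bind. Protein output depends on the amount of correct message multiplied by translation per message, so a blot cannot separate the two.

Mapping the target onto the gene shows how the first factor could fall. A site spanning two exons is divided in the precursor, leaving each piece beside a splice site. About 12 consecutive paired bases can then cause retention, though this is sparsely documented. A site within an internal exon remains whole and can cause skipping, even when it includes the start codon.

Suppose flanking-exon primers normally give length N. Retaining an intron of length I gives N + I, and skipping an intervening exon of length E gives N − E. Therefore, seek both by RT-PCR at the assay dose, adding an intronic primer when I is large.

DNA and normal precursor also give N + I, so demand DNase resistance, reverse transcriptase dependence and enrichment over controls, then sequence. As abnormal messages may decay, estimate the first factor from product N relative to a reference transcript.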